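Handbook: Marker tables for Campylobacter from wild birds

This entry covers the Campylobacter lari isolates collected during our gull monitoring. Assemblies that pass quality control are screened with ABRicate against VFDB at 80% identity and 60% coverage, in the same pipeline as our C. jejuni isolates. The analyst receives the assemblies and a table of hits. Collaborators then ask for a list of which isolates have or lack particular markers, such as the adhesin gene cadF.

Complete these steps before entering any marker as absent. Steps 2 and 3 matter most.

1. Find out which species supplied the database entry. A gene can be listed yet represented by a version too divergent to match yours. The resulting misses are systematic, and better sequencing will not remove them.

2. Screen a known C. lari carrier with exactly the same settings. Its carriage must have been established independently of this pipeline. If it gives no hit, the negatives for that marker are uninformative. A C. jejuni control tests only that species' copy, and hits for other genes test only their own entries.

3. Annotate the assemblies with Bakta and extract the candidates. Annotation uses protein similarity, which can reveal genes that a nucleotide cutoff excludes. Searching with a verified C. lari reference is an alternative.

4. Align each candidate to the same-species reference, because related proteins can be given similar names. Select cutoffs that distinguish known carriers from non-carriers. Merely lowering them risks counting the wrong gene.

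5. Compare calls with sequence type and associated markers. An unexpected blank across a whole lineage should prompt another look at the search.

6. Report the confirmed count with methods, database version, thresholds and control results, so that readers can judge the negatives. If validation is unfinished, write "no database hit, carriage undetermined". Never infer harmlessness from one missing marker.

This precaution comes from Yersinia enterocolitica, where the same screen can miss ail in every carrier while still finding other virulence genes and Y. pseudotuberculosis ail. Reference divergence is the likely cause but has not been tested directly, and that case does not show that any Campylobacter marker is affected. Step 2 lets you find out. A screen that has a same-species reference and passes its controls may be sufficient.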